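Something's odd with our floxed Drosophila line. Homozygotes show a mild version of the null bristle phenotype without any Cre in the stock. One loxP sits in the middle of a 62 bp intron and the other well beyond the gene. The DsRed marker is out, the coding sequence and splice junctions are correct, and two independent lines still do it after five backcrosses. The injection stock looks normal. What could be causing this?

My best bet is that the intronic loxP impairs splicing, giving you a hypomorph. Short introns don't always suffer this way, so check the RNA before rebuilding. The possibilities, in order, are these.

1. The intron no longer splices efficiently. A 62 bp intron has almost no spare room, so adding 34 bp of hairpin-forming loxP plus any scar can disturb the branch point or spacing despite intact junctions. Move the site to a larger intron or a poorly conserved position upstream of the start codon, oriented to add no ATG, and confirm that the new allele expresses normally.
2. The downstream insertion disrupts a bristle enhancer or an unannotated long 3′ UTR. Check conservation, chromatin accessibility and RNA-seq coverage there, and relocate it if necessary.
3. Both lines carry a local duplication or integrated donor backbone, which backcrossing wouldn't remove. Check by backbone PCR and long-range PCR from outside the arms, and choose a clean line if so.

Start with RT-PCR across that intron in homozygotes and the injection stock, using DNase-treated RNA from pupal nota and a no-RT control. Sequence any extra bands, and measure correctly spliced transcript by qPCR, because nonsense-mediated decay can hide the faulty product. Retention or cryptic splicing supports the first explanation, while reduced but normally spliced RNA favours the others without ruling it out.

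Meanwhile, cross to a null or deficiency. A stronger phenotype supports partial loss of function at your gene. If the RNA is inconclusive, make lines with each loxP alone, or rebuild with both sites outside the transcription unit.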